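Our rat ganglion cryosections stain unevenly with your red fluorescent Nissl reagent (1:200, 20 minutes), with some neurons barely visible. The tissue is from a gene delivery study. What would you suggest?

First check whether the faint neurons are the ones expressing your transgene. Strong expression or injection injury can disperse Nissl substance, so pale neurons beside well-stained neighbors may be a real finding. Overlay the transgene signal and stain an untreated ganglion in the same run. Pallor confined to treated tissue, especially with eccentric nuclei or ATF3 staining, suggests neuronal stress. Large neurons are normally somewhat paler, so compare cells of similar size.

If the controls are also uneven, or the faint areas form patches, improve dye access. Rehydrate for 40 minutes in PBS to clear the embedding medium, permeabilize for 10 minutes in 0.1% Triton X-100, and rinse twice. Cover the sections generously and try 1:100 and 1:50 for 20 to 30 minutes in a humid chamber. Wash for 10 minutes in the Triton solution, then for two hours in PBS, mount in antifade and image promptly. Apply the stain after any immunolabeling, diluted in plain PBS. Pale ganglion centers that persist suggest uneven fixation.

If you are counting transduced cells, avoid relying on Nissl staining alone, because skipping pale neurons could underestimate efficiency. HuC/D or beta III tubulin immunostaining with DAPI gives you an independent way to identify them.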